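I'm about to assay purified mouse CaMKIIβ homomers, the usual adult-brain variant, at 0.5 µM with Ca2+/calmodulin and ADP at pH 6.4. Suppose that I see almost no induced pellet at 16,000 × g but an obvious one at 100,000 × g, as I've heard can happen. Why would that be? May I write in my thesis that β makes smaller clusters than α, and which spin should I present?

That pattern is real: β's response largely escapes the gentle spin that detects α, and emerges in the hard one. Its cause is unresolved. Smaller or less dense clusters could settle more slowly, but induction might also help free holoenzymes to pellet at high speed. Offer size only as a possibility unless you have light scattering or electron microscopy to support it. The choice of spin doesn't depend on the explanation. Present pre-cleared β spun at 100,000 × g for 30 min at 4 °C, relative to non-induced controls from that run.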